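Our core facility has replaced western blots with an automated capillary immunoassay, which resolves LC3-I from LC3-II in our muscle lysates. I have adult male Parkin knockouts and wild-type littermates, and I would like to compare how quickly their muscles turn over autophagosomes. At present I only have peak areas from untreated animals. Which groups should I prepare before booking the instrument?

Run fed wild types with and without colchicine first, and keep the main experiment fed if their LC3-II peak clearly grows. Give two intraperitoneal doses of 0.4 mg/kg, or vehicle, a day apart, and collect tibialis anterior a day after the second.

Your existing peaks mix autophagosome formation with removal, so you need the block. It normally works without fasting, but experience differs between labs, and a new detector cannot recover accumulation that never happened in the mouse.

Once that check passes, use its variance to size drug and vehicle groups for both genotypes. Run them together and normalize to a loading control. Flux is the average colchicine peak area minus the average vehicle area, and the genotype-by-colchicine interaction tests whether it differs.

Should the peak stay flat, call basal flux unresolved and add arms fasted during dosing. Add them too if induced flux interests you. Get explicit approval, supply water, monitor closely and find the briefest effective fast, because two days can cost about a fifth of body weight. Don't escalate the colchicine, as 0.6 mg/kg can be lethal.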